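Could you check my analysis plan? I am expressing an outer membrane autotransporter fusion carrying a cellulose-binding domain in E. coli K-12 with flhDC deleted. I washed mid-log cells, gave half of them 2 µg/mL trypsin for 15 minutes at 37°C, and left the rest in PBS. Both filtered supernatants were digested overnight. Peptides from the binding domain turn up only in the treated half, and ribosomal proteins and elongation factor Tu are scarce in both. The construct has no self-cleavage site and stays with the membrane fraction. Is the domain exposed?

Yes, your data support exposure, and the ordinary comparison with the untreated half is appropriate.

That comparison can mislead when live cells export soluble proteins. In flagellated bacteria, FlgM may be recovered only when trypsin is present, although it has no surface anchor. Your flhDC deletion removes the master regulator needed to build the flagellar export machinery, so that route is absent. Your target is also tethered in the membrane, which makes cleavage from the cell the straightforward explanation for its peptides.

Go ahead as follows.

1. Keep the fusion peptides that appear reproducibly with trypsin and are absent from the matched control.
2. Map them onto the construct and confirm that they belong uniquely to the binding domain.
3. Report the lysis markers alongside them. Their scarcity in both halves argues against trypsin reaching the domain through broken cells.
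4. Describe the domain as accessible to trypsin on intact cells.

Leave any stretches without peptides unassigned, since an exposed region can be folded tightly enough to resist cleavage. You need no additional secretion experiments for this conclusion.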